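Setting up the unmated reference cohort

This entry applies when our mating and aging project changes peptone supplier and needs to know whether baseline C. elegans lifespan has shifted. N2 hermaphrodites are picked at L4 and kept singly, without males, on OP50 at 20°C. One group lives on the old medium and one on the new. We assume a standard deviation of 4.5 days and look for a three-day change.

1. Confirm the strain. Spermless females may retain only 40–45%, because virgins often rupture (few desiccate) and briefly mated females often hatch progeny internally. Unmated N2 animals are self-fertile, so ordinary allowances apply.
2. Aim for 16 × (4.5 / 3)², or 36 deaths per group, because this gives about 80% power at 5% significance.
3. Start about 40 per group, since roughly nine in ten should die of old age.
4. Record the cause of every loss through the final death to check that allowance, because laboratories' results are mixed.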